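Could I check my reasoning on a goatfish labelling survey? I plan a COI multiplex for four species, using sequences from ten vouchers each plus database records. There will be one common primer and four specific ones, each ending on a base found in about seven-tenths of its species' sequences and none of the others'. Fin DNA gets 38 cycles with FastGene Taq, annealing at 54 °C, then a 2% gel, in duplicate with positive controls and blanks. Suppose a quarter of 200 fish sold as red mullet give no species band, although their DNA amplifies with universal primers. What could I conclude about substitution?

My first concern is what a missing band means when each specific primer ends on a base present in only about seven-tenths of its own species. Roughly three in ten genuine red mullet would mismatch at the position chosen to stop extension, and Taq has no proofreading activity to remove it. If discrimination works as intended, 200 honestly labelled fish could give about 60 negatives, against the 50 supposed here. The market's haplotype frequencies may differ from the references, but dropout is easily large enough to explain everything. Universal amplification only shows that the DNA is usable, while duplicates would repeat the failure and a matching positive control would miss it.

Could 38 cycles at 54 °C rescue those fish? Some terminal mismatches do extend, so dropout might be below 30%. But I can't count on that, and the same leakiness could produce bands from other species wherever specificity rests on that one base.

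So I couldn't conclude that a quarter were substituted, or that any were. The result is compatible with no substitution, and my likeliest reading is that many or most negatives are real red mullet carrying the other base, possibly mixed with species outside the panel. I would call all 50 unidentified, sequence their universal COI products along with a sample of the positives, and estimate substitution from those identifications. Before the survey, I would redesign the primers around sites fixed within each species, or cover each variant, and test them on vouchers of every known haplotype.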